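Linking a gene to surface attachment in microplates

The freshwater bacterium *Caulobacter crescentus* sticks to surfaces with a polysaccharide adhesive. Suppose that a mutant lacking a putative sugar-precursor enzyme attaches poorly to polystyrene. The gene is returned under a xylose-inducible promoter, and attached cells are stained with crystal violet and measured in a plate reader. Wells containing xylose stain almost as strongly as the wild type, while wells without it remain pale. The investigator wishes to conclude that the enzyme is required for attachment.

Every well induced with a sugar has received two treatments: increased gene expression and a change in nutrition. In a sugar-metabolism mutant, the second may be enough to reverse the phenotype, whether the readout is plaques or attachment. The absence of a bypass on a pathway map does not exclude this. Nor does an unchanged bulk polysaccharide measurement, because a small amount of surface material may be sufficient.

The essential comparison is therefore with the mutant that lacks the gene but receives xylose.

1. Grow the wild type, the mutant with empty vector and the complemented mutant on one plate, each with and without xylose. A wild type carrying empty vector is no replacement, as it attaches already.
2. Subtract the blank and calculate relative attachment as the test strain's signal divided by the wild-type signal in the same medium. Check that growth is comparable. Repeat for each surface or other phenotype of interest, since they may respond differently.
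3. Inspect the empty-vector mutant with xylose first. If it stays pale while the complemented strain stains, attribute the recovery to the gene.
4. If xylose gives partial recovery, attribute only the remaining increase to the gene. If both strains stain equally, the experiment is uninformative and should be repeated with the native promoter or a non-sugar inducer such as vanillate.
5. Treat attachment by the uninduced construct as support for complementation through leaky expression, provided the empty vector shows none.
6. Grow the plain mutant with galactose and other sugars, and control separately for any added glucose. Recovery means that the deletion's effect depends on the medium.

Pending these controls, state that attachment returned with construct and xylose, and that xylose alone has not been excluded as the cause. Direct evidence for inducer rescue comes from qualitative phage assays in another organism, so only the control wells can show whether it happens here.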